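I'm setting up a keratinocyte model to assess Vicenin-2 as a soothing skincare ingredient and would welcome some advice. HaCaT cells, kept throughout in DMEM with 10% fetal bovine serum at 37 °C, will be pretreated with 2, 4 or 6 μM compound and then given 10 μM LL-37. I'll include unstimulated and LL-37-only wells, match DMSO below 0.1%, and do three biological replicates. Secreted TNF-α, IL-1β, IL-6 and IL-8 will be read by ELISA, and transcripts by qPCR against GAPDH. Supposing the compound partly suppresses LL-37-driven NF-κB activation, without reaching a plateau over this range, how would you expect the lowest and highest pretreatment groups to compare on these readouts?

Your ELISAs respond to cytokine accumulated in the medium, which reflects cell number and leakage as well as signalling. LL-37 can damage membranes at 10 μM, releasing stored IL-1β precursor or leaving fewer cells to secrete. However, 10% serum binds much of the peptide and considerably blunts that toxicity, and every pretreatment group gets the same challenge. If Vicenin-2 did nothing, all three would resemble LL-37 alone. A false trend would require the compound itself to change survival between 2 and 6 μM, which is unlikely for this flavone glycoside.

A real difference could also be hidden by the assay floor. HaCaT cells secrete little TNF-α and mature IL-1β, and the latter needs processing as well as transcription. That could flatten those two ELISAs, but IL-6 and IL-8 are usually readily measurable, and qPCR does not depend on secretion.

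Given your supposition, I would expect lower cytokine transcripts and secretion at 6 μM than at 2 μM, with both groups lying between the LL-37-only and unstimulated wells. The gap may be modest over a threefold dose range, and should be clearest for IL-8 and IL-6. TNF-α and IL-1β should follow wherever they are induced enough to quantify.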